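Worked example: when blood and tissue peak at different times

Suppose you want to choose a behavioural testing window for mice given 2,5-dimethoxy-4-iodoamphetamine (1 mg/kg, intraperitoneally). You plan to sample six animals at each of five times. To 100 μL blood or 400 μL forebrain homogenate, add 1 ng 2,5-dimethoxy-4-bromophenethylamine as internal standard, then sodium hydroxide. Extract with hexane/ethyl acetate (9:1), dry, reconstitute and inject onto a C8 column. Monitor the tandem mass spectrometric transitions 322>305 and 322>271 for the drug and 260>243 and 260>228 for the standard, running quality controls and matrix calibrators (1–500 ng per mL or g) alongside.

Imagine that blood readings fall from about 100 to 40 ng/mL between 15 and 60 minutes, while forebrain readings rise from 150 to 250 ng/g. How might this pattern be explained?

Let's suppose we chose the wrong testing window even though every calibrator and quality control passed. What could they have missed? One candidate is a natural compound that survives extraction and is counted as drug or internal standard. Blood and brain certainly contain amines and lipids that can enter the organic layer at high pH.

However, that compound would need to match the retention time, precursor mass and fragments, with both transitions in the right ratio. To create the brain rise, it would have to add the equivalent of 100 ng/g over 45 minutes, or substantially distort the standard's signal. A constant background would show in the matrix calibrators, particularly near 1 ng/g. We would therefore need an abundant interferent that appears only after dosing and mimics a halogenated amine, which is very unlikely.

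We might also ask whether the standard, being an analogue, corrects imperfectly for recovery or ion suppression. It could, but matrix calibration absorbs the consistent part of that error. What remains would have to change with sampling time enough to produce a 1.7-fold rise, and we have no good reason to expect that.

Now let's draw the two compartments. The drug is a lipophilic base that is absorbed quickly from the peritoneum, after which distribution and elimination lower its blood concentration. Brain takes longer to fill because membrane binding and trapping in acidic compartments give it a large capacity. Total brain concentration can keep rising while blood falls, provided the free concentration still favours entry.

We should read this as ordinary delayed distribution and retention in brain, with the brain-to-blood ratio rising from 1.5 to about 6. Blood alone would suggest too early a brain peak. Roughly 30 to 60 minutes is a sensible starting window, with later samples locating the peak and a behavioural time course refining the choice, since total tissue drug need not track receptor effects exactly.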